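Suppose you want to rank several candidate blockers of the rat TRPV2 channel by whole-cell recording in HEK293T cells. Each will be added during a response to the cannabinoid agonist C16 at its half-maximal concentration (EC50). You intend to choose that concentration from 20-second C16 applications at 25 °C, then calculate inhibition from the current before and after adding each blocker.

**1. Why could this design give a misleading ranking?**

Rat TRPV2 in HEK293T cells gives small C16 currents unless heated beforehand, and even the much larger currents after heating keep growing for minutes at 25 °C. Twenty-second readings fall short of steady state, so the chosen concentration could be wrong. Continued growth during a blocker application could also hide inhibition.

**2. How should you choose the C16 concentration?**

Using one cell per coverslip, hold at −70 mV without agonist and heat once from 25 to about 60 °C at 5 °C/s. Then record at 42 °C. Take a baseline and apply 10, 30, 60 and 100 µM, confirming that each response levels off. Fit the Hill equation to baseline-subtracted currents at the voltage you will use for testing blockers. This gives an apparent EC50, unless the curve is still steep at the 100 µM solubility limit.

**3. How should you then compare the blockers?**

Keep the same heating sequence and use the apparent EC50. If it is unresolved, use one fixed concentration without calling it half-maximal. Add each blocker at a matched concentration once the C16 current is steady, and rank by 1 − (current with blocker/current before), using baseline-subtracted values.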